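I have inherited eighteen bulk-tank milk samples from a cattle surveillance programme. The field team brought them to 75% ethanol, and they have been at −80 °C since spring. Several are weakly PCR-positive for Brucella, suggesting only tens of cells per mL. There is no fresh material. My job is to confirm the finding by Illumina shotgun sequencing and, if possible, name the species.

My instinct is to extract everything, but then over 95% of my reads will probably be cow, and I could miss Brucella altogether. Would ethanol-damaged bacteria lose their DNA during host depletion? Some might, yet enough can remain for detection at these concentrations. I will start with depletion.

I will spin 4 mL of mixed sample at 16,000 × g, drain it thoroughly, and resuspend in 200 µL of PBS. HostZERO depletion comes next, and only afterwards bead beating, for 3 minutes at 50 Hz in a precooled mill. Below 2 ng/µL, I will put a fixed 50 µL into TruSeq Nano.

Support for this is limited to one species and one kit, so I need a pilot of depleted and undepleted splits, including negative milk and milk spiked before preservation. Kit blanks go in too, because reagent DNA can resemble enriched Pseudomonadaceae.

If Kraken2 hits, confirmed by BLAST, rise per million reads and clearly exceed background, I will continue. I will aim for roughly 1,000 target reads and choose the species with the fewest SNPs per covered base.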